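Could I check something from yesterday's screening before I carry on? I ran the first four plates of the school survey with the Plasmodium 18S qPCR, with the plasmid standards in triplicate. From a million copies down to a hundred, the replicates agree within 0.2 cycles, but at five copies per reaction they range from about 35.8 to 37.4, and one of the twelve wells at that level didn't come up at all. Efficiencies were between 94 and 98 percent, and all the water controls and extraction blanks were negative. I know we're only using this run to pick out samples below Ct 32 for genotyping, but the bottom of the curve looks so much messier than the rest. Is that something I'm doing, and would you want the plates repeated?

You're doing nothing wrong, and I wouldn't repeat the plates. At an average of five copies, chance alone puts two in one well and eight in another, which is a two-cycle difference. An occasional well gets none or fails to amplify, so eleven out of twelve is normal.

Your tight replicates down to a hundred copies, good efficiencies and clean blanks show that the assay and your pipetting are sound. Ct 32 corresponds to roughly a hundred copies on your curve, where precision is good, so pick your genotyping samples and carry on with the same threshold settings.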